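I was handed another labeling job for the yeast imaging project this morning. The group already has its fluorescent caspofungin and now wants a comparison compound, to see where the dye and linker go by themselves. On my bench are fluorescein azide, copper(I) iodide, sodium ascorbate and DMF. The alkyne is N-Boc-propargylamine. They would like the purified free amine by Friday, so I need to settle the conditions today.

The usual recipe is catalytic copper with ascorbate, and its weakness is that a metal-binding substrate may capture what little copper there is. Caspofungin can give no product even when Boc-protected, probably because so many hydroxyls and amides sit close together. If I were labeling that, I would put in 2,2′-bipyridine from the beginning.

My alkyne, though, is only the protected linker. It has a single carbamate and no cluster of groups to wrap around a metal, and no caspofungin goes into this flask. I'll use the ordinary conditions without added ligand.

First I'll make the alkyne about 8 mM in DMF, add two equivalents of fluorescein azide, and put the vial under argon, wrapped in foil. I'll start with 0.2 equivalents of copper iodide and 0.4 of ascorbate.

After two hours at room temperature I'll take an LC-MS sample, and go to 60°C if the reaction is lagging. I want a new peak with fluorescein absorbance and a neutral mass equal to the two reactants added together. For something this small, I expect mainly the singly charged ion. The alkyne barely absorbs UV, so I can follow its disappearance on a stained TLC plate.

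Once I've seen product, I'll run it on C18, using 10–90% acetonitrile in water with 0.1% TFA. The Boc then comes off in one part concentrated hydrochloric acid to three parts isopropanol, over two hours at room temperature. A second column and a mass check finish the job.

Even for the peptides, the case for trapping is slim and labs disagree, so that first LC-MS sample is my check on this reasoning. If it shows nothing, I'll suspect air or old reagents, and test the azide against another simple alkyne with fresh catalyst.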